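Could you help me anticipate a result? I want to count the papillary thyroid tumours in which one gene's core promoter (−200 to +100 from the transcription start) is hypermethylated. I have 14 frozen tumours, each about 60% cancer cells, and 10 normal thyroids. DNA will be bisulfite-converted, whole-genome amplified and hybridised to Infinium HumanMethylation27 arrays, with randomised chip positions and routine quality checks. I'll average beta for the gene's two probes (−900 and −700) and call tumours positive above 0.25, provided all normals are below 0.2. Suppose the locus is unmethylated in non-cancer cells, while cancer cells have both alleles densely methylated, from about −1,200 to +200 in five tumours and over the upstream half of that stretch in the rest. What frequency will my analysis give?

Each Infinium probe reports methylation at a single CpG, so your average describes the sites at −900 and −700. Both lie well outside the core promoter, and they can stand in for it only if methylation is uniform across the region.

In your scenario it isn't. Five tumours are methylated from −1,200 to +200, covering both probes and the core promoter. The other nine are methylated from −1,200 to about −500, which still covers both probes but leaves the core promoter unmethylated. The array will see the two groups as the same.

With 60% cancer cells methylated on both alleles and the remaining cells unmethylated, every tumour should have a beta of roughly 0.5 to 0.6. The normals should sit near background, below 0.2. Imperfect probe quantitation could shift those values somewhat, but is very unlikely to bring the tumours down to 0.25.

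**Your analysis will give 14 of 14, or 100%, whereas the true frequency of core promoter hypermethylation is 5 of 14, or about 36%.** The nine extra calls reflect real methylation in the wrong place, so neither quality checks nor a different threshold will remove them.

To get the count you want, assay CpGs within −200 to +100 directly, by bisulfite pyrosequencing or amplicon sequencing of the same DNA. Report the array result as upstream methylation.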